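A chemist storing a hydrolysable polymer would reasonably expect each unit drop in pH to buy ten times the shelf life, as in simple base-catalysed reactions. Dimethylaminoethyl acrylate polymers get much less benefit, probably because their amino groups create surroundings unlike the bulk solution.

A modeller might equally trust the AMOEBA simulation model's custom of shrinking hydroxyl quadrupoles, terms describing how charge is arranged. That adjustment suits small alcohols, but in glucose it weakens hydrogen bonding at every hydroxyl. Both workers have mistaken a number belonging to one family of cases for a constant.

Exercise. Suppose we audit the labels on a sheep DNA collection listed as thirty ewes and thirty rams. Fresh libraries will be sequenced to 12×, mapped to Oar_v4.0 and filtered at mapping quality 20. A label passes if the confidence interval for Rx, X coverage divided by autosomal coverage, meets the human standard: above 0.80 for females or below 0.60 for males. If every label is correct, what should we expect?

Solution. The pass marks come from outside the group being judged. Humans correspond to the simple reactions and small alcohols, and sheep to the polymer and glucose. That tells us to question the theoretical values of 1.0 and 0.5, though only measurement can supply replacements. With this processing, ewes average about 0.74 and rams 0.42. Incomplete assembly is suspected, and extra depth does not help. Expect the rams to pass and most ewes to be undetermined, casting doubt on sound labels.

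The audit needs cutoffs set from the sheep clusters. Plot all sixty values, confirm two modes, and treat the upper as XX. For each animal, obtain the standard error (SE) by dividing the standard deviation of its 26 X-to-autosome ratios by √26. Start by calling XX if Rx − 1.96 × SE exceeds 0.65, and XY if Rx + 1.96 × SE is below 0.50. Leave the rest undetermined, and only then compare calls with labels.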